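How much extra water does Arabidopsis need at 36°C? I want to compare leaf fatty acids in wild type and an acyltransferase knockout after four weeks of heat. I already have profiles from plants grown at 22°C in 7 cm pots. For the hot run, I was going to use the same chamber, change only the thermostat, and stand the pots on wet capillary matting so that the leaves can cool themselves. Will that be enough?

Most people turn up the heat, water generously and count on transpiration, but that leaves the air far too drying. If your chamber sits at 60% relative humidity, going from 22°C to 36°C roughly doubles evaporative demand. Uptake probably falls behind even on wet matting, and both genotypes may stall or die at a temperature they could otherwise tolerate.

Hold the humidity at 80% or above for all four weeks. This brings the vapor pressure deficit to about 1.2 kPa, close to the 1.1 kPa of controls at 22°C and 60%. Verify it among the pots while the chamber is hot. Use a humidifier or vented lids if necessary, and make sure the plants are still at 36°C.

Give seedlings a week at 17°C before moving them, and sample expanded leaves after 25–30 days. Wild type should still be producing leaves, with 18:3 down to around a fifth of its fatty acids.

The evidence for exactly 80% is thin, so test some spare wild-type pots before committing your knockout seed.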